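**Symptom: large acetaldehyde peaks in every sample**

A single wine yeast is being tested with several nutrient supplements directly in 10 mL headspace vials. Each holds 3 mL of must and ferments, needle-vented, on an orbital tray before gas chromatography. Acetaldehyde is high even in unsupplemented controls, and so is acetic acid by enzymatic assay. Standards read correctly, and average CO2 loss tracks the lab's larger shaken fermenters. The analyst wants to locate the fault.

The telling detail is 3 mL swirling beneath a large headspace. That combination sends both compounds well above wine values, probably through aeration, while mean gas loss still looks right.

Repeat with 5 mL on a stationary rack, which should give the closest replicates. Merely topping up is insufficient, because shaken 5 mL vials remain noisier and tend to yield less acetic acid than still ones.

Not every lab sees this pattern. Verify it with six controls per setup, comparing their spread and looking for about 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid.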